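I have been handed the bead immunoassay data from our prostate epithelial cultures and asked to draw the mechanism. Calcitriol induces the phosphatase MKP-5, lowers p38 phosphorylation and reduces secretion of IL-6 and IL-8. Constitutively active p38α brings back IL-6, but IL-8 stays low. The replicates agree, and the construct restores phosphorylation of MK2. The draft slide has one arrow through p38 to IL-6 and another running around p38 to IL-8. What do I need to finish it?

I should knock down each p38 isoform separately and test MKP-5 before drawing any arrow around p38. My construct replaces only p38α. If IL-8 depends on a relative that calcitriol also inhibits, it would stay low however well the construct worked. The IL-6 rescue, the MK2 signal and further replicates cannot distinguish that from a separate pathway.

First, I will establish which isoforms these cells express and which lose activity with calcitriol. If p38α is the only one affected, this concern disappears.

Second, I will inhibit the family without calcitriol, preferably with two chemically distinct compounds. I must check their coverage, because many p38 inhibitors spare the gamma and delta isoforms. If both lower IL-8, another isoform becomes a strong suspect.

Third, I will knock down the vitamin D receptor and MKP-5, each in turn, during treatment. Weaker suppression of IL-8 would place it downstream of them. MKP-5 also acts on JNK, so this alone would not identify the kinase.

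Fourth comes the experiment that matters most. I will deplete each isoform, confirm that its relatives are spared, and read both cytokines from the same supernatants. If the isoforms divide the work, IL-6 should follow p38α and IL-8 should follow another. If no single knockdown moves IL-8, I will combine them to look for redundancy.

Fifth, I will express the implicated isoform in active form during treatment. Knockdown tells me that it maintains IL-8, while rescue tests whether its inhibition explains what calcitriol does.

If the inhibitors and both sets of knockdowns agree, I can call that isoform the likely route. I would favor a separate pathway if verified inhibition of the whole family left IL-8 unchanged, or if restoring all relevant isoforms failed. Today, the slide can say only that active p38α was insufficient to restore IL-8, and that arrow gets a question mark.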